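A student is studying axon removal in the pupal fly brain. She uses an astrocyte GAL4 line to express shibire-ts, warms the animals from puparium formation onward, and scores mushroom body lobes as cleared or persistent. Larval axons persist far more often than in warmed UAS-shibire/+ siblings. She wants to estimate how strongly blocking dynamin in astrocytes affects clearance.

Question 1: Why can she not use the gap between her two groups?

Answer: Only one group inherited the driver chromosome. GAL4, its insertion site or linked variants might hinder clearance without shibire. Such backgrounds can be large: at the neuromuscular junction, repo-GAL4 alone can halt dismantling at least half the time. That knowledge is limited and may not transfer to her line, which needs its own test.

Question 2: What belonged in her first round, and how is it used?

Answer: She needed the driver crossed to the background strain. She should now rear, warm and score it together with the other two genotypes, ahead of any new cell types. Then she calculates excess persistence = experimental proportion − max(driver-only proportion, UAS-only proportion), with an interval that accounts for lobes sharing a brain.

Question 3: Suppose most driver-only lobes persist. Would more brains solve the problem?

Answer: They would improve precision, but persistence cannot exceed 100%, so the measurable effect stays small. She should backcross or find an astrocyte driver with a low baseline, and verify that development is not simply delayed.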